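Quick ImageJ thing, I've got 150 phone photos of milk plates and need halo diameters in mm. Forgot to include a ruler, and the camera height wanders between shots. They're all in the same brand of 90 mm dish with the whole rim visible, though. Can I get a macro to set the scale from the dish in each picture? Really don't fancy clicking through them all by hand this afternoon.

Yes, a macro can find the dish and use it as the ruler. Measure a real dish first, since "90 mm" is nominal.

1. Put the photos in their own folder, as JPEGs.
2. Paste this into Fiji's macro editor, replacing 90 with your measured rim diameter. It assumes a pale dish on a dark background, so remove "dark" if yours are the reverse.

```
src=getDirectory("Photos"); dst=getDirectory("Output");
files=getFileList(src);
for (i=0; i<files.length; i++) {
  if (matches(toLowerCase(files[i]), ".*jpe?g")) {
    open(src+files[i]); run("8-bit");
    run("Set Scale...", "distance=0 known=0 unit=pixel");
    run("Set Measurements...", "fit");
    setAutoThreshold("Otsu dark");
    minArea=getWidth()*getHeight()/10;
    run("Analyze Particles...", "size="+minArea+"-Infinity show=Overlay display clear include exclude");
    if (nResults==1) {
      d=getResult("Major", 0);
      run("Set Scale...", "distance="+d+" known=90 unit=mm");
      resetThreshold(); saveAs("Tiff", dst+files[i]);
    } else print("Check: "+files[i]);
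    close();
  }
}
```

3. Try five photos first, checking that the saved outlines follow the rim. If they follow the agar edge, use the inner diameter instead.
4. Run the lot. For any failures, draw a line across the dish and use Set Scale, leaving Global unticked.

The TIFFs will now measure in mm. To automate the halos too, record thresholding and Analyze Particles on one, with Area measured and "Include holes" ticked so the colony counts, then run that through Process > Batch > Macro. Diameter is 2 × sqrt(area/π), though touching halos will need measuring by hand.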